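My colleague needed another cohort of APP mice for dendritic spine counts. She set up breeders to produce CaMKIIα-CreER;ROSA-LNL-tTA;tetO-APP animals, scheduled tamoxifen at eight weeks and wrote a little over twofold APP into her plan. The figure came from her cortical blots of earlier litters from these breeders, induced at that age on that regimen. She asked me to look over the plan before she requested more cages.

My review began with where her expected level came from. Forecasts for these three-allele systems go wrong when they are borrowed from promoter strength, a fluorescent reporter or a different converter. A line that looks excellent on those grounds can produce no detectable protein with a new driver and responder. Had she been assembling an untested combination, I would have asked for a small expression pilot before any expansion.

Her figure, however, was measured in the complete cross she intends to use. The parents, tissue, induction age and tamoxifen regimen all match, and the protein measured was APP itself. Every step from excision to responder expression has therefore already worked in her colony. Using earlier litters to plan later ones is sound, and another pilot would only delay the spine counts.

I approved the cage request as written. She will genotype as usual, keep her littermate controls and save some cortex at harvest, reporting each animal's APP/GAPDH ratio relative to the nontransgenic mean.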